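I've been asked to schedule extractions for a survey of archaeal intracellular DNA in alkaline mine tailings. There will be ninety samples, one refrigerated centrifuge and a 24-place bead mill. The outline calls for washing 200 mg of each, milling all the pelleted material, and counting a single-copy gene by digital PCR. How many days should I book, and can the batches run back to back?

Before counting days, I notice that "all the pelleted material" puts ground rock beside the cells at the moment they open. A matrix can take away more DNA than the cells clinging to it provide. Nobody has established why, though it may adsorb the DNA or blunt the beating.

This can happen to bacteria in alkaline sediment at ordinary loads, while soil and compost can benefit from keeping their solids. Reports from different labs conflict, and archaea in tailings are a further step away, so I have only a suspicion. If it's right, an efficient timetable would give me ninety underestimates, some of them false negatives.

Separating the cells before lysis might improve the yield, but it changes the booking. It takes three washes, each spun for 10 minutes at 500×g, then 30 minutes at 10,000×g for the pooled supernatants. That is an hour of centrifuge time per batch before any handling.

So I'll book a pilot first. Replicate portions will get about 10^7 whole cells of a distinguishable archaeon and stand for 15 minutes. With buffers unchanged, I'll extract the cell pellet, the solids, and both together, comparing spike recovery, native yield and community profiles. If the combined tube falls below the pellet alone, I'll keep the tailings out of it and schedule the ninety around the centrifuge. Otherwise I'll book the outline as written.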